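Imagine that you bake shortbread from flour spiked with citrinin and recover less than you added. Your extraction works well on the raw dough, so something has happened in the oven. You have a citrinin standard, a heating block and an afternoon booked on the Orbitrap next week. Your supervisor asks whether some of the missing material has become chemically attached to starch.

You might reach for methyl glucoside, the convenient substitute for starch. Unfortunately, it can use up citrinin while showing you virtually no conjugates. Use starch itself. Heat the dried mixture for an hour at 140 °C, then add water and let α-amylase cut it into pieces small enough for LC-MS.

Now, which mass? The intact ester is barely visible, so subtract carbon dioxide as well as water. That gives 369.154, with further glucose units adding 162.053 each. These assignments still lack NMR confirmation, so always compare against starch and citrinin heated separately.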